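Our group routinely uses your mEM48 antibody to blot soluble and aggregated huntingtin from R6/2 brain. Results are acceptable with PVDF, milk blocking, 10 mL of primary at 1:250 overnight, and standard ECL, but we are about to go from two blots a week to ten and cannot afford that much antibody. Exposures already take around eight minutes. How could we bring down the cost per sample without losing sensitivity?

Cut the volume first, keeping mEM48 at 1:250. A mini membrane needs only about 2 mL in a heat-sealed pouch, or 3 mL in a rolling 50 mL tube. At 2 mL, ten blots use 80 µL of antibody a week, exactly what you use for two now. Remove bubbles, keep the liquid moving, and trim unused membrane while retaining the well region where aggregates sit.

Next, try a more sensitive, extended-duration ECL substrate. It should shorten your eight-minute exposures and may allow 1:500 or 1:1,000 primary, usually saving more than the substrate costs. Dilute the secondary as the substrate instructions recommend, or background will rise.

Try nitrocellulose too, since PVDF can retain soluble exon 1 huntingtin poorly and better retention could let you use less antibody. This may not hold in every lab, and your PVDF does give a signal, so check both membranes side by side with the same lysate.

Before switching, run replicate strips with a twofold dilution series of pooled R6/2 lysate and a wild-type lane. Compare your current method with 2 mL at 1:250, then with 1:500 and 1:1,000 using the stronger substrate. Choose the cheapest condition that preserves both the faintest soluble band and the aggregate signal without saturation.

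If small volumes give patchy blots, use 5 mL and reuse it two or three times within a week, tracking a reference lane for fading. Keep it at 4°C in BSA/TBST with 0.02% azide, since milk spoils, and wash well because azide inhibits HRP. Moving from 10-well to 15-well gels also cuts the cost per sample by at least a third.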